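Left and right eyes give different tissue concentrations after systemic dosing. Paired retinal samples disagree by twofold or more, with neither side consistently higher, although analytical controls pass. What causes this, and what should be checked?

The likeliest cause is variable dissection, especially RPE or choroid sticking to the retina. Both eyes see the same blood, so differences with no preferred side point to sampling, which spiked analytical controls don't test.

I'd check these in order:

- Pigment carryover matters most for melanin-binding drugs. If choroid holds 100 times the retinal concentration, 1% contamination doubles the result. See whether the higher sample of each pair has a darker pellet or more melanin, though traces may need histology. If so, use separate tools for each layer. Fresh rat eyes separate poorly, so in rats sample the fluids in situ, then fix the eye in 10% formalin for 90 minutes at room temperature to help the retina detach. Readings can fall, especially in albinos, so first compare your drug in whole posterior segments from fixed and fresh fellow eyes. That checks overall recovery, but not movement between layers.
- Weight errors are substantial in small samples, because adhering vitreous dilutes the tissue and drying concentrates it. If paired retinas agree better as total drug or drug per milligram of protein, standardize blotting and weigh in capped, tared tubes.
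- Collection order can hide behind a left versus right comparison, since drug redistributes after death. Replot as first versus second eye dissected. Remove both immediately, chill them unless fixing, and keep delays and rinses short and equal.
- Residual blood matters when blood levels greatly exceed retinal levels. Compare hemoglobin between pairs, and use a brief, consistent saline perfusion if it tracks the drug.
- Incomplete homogenization makes aliquots unrepresentative. Process the whole retina until no fragments remain, and mix just before sampling.

Start with the weights and collection order you already have, then re-extract duplicate aliquots from a few of the worst pairs. Disagreeing duplicates implicate homogenization or extraction. If duplicates agree but the eyes still differ, the problem arose earlier, and pigment is the next thing to measure.

If nothing explains it, freeze a few eyes intact for imaging mass spectrometry, or autoradiography if you have labeled drug, to bypass dissection. Meanwhile, average both eyes as one observation per animal and report their spread, bearing in mind that averaging won't remove the upward bias from contamination.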